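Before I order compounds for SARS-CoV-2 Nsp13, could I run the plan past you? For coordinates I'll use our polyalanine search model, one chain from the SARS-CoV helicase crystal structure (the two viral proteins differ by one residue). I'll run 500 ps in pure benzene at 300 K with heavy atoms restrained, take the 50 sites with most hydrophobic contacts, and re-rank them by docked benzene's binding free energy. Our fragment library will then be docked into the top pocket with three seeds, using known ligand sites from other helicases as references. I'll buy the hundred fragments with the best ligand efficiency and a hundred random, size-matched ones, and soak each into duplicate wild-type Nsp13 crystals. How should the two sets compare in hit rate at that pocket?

Benzene mapping and docking find pockets through their shape and hydrophobic contacts, which come mostly from side chains. A polyalanine search model has none beyond the beta carbon, so the near-identical viral sequences don't help. Real pockets lose their linings, false cavities open where bulky residues belong, and restrained dynamics or extra seeds can't restore missing atoms. Your top pocket may well be filled in wild-type Nsp13.

I'd therefore expect the chosen hundred to do no better than the random hundred, probably with few or no hits there in either set. Hold the order, and redo the mapping and docking with a complete, all-atom Nsp13 structure.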